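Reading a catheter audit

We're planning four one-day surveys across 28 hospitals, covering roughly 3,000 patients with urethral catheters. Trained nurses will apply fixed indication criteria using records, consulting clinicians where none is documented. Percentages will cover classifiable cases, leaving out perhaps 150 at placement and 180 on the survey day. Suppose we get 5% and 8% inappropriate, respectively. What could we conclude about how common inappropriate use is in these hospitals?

An audit like this compares the reason for each catheter with a fixed list of accepted indications. When neither the record nor the clinician supplies enough information, the case is unclassifiable and leaves the denominator. Those cases could well be worse than the rest, because a catheter that nobody can explain is quite likely to be unnecessary. Their influence is limited by their number, however, so we can calculate the most they could change the result.

At placement, 5% of 2,850 classifiable cases is about 143 inappropriate catheters. If all 150 excluded cases were also inappropriate, the total would be 293 of 3,000, or just under 10%. If none were, it would be just under 5%.

On the survey day, 8% of 2,820 is about 226. Adding all 180 excluded cases gives 406 of 3,000, or about 13.5%, while adding none gives 7.5%.

Even on the harshest assumption, then, about 90% of catheters had an accepted indication at placement and about 86% had one on the survey day. The exclusions could make the reported percentages somewhat low, but they are too few to conceal widespread inappropriate use. Sampling error is also small, at roughly one percentage point either way, or somewhat more after allowing for clustering within hospitals.

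You could conclude that inappropriate use, as defined by your criteria, affects a small minority of catheterised patients in these hospitals. It is about one in twenty classifiable cases at placement and one in twelve on the survey day, with worst cases of about one in ten and one in seven. Report the 5% and 8% together with the numbers excluded and those bounds. The higher survey-day figure would be consistent with some catheters staying in after the need has passed, making daily review a sensible place to seek improvement.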